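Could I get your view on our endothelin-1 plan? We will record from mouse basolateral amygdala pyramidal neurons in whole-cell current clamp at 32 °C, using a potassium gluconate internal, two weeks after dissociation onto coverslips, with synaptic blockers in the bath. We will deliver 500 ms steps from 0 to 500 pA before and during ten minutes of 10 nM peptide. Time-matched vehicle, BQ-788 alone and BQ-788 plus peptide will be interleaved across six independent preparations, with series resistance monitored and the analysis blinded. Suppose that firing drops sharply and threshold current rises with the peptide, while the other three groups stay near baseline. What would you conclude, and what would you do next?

That pattern would make a good case that endothelin-1 lowers excitability through ETB receptors. Washout during whole-cell recording should affect the time-matched vehicle cells equally, series resistance monitoring covers deteriorating access, and interleaving with blinded analysis makes preparation or scoring bias unlikely. The flat response to BQ-788 alone also argues against the antagonist merely cancelling the peptide through an opposite effect.

What remains open is which cell carries the receptor. The peptide reaches everything on the coverslip, and after two weeks a dissociated culture will probably contain plenty of astrocytes, unless you have suppressed them. Astrocytes express ETB abundantly and can respond by releasing ATP, which becomes adenosine, along with other mediators. These could open neuronal potassium channels and raise threshold current well within ten minutes. The usual synaptic blockers would leave that route intact, while BQ-788 would block it just as effectively as a direct neuronal action. All four groups could therefore look the same under either explanation.

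I cannot say which is more likely, but the glial route is plausible enough to settle before you pursue a channel. A fall in input resistance would not distinguish them, nor would a G-protein blocker in the pipette, since a glial messenger could also act through neuronal G proteins.

I would conclude that ETB activation in these cultures suppresses pyramidal neuron firing, with the site of action unresolved. Next, knock down Ednrb selectively in neurons, using a synapsin-driven, fluorescently marked construct with knockdown verified, and repeat the protocol against a non-targeting version at the same viral dose. Loss of the response would place the necessary receptor on neurons, whereas a preserved response despite good knockdown would point towards the glia.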